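Can a quality filter throw out the very thing you are looking for? Drug hunters often build many computer models of a receptor and keep those that hold a known molecule just as its crystal structure does. Yet a rejected model can be the best at finding active compounds, possibly because its oddly shaped pocket suits them better.

When resemblance to a reference is the price of admission, good candidates disappear untested.

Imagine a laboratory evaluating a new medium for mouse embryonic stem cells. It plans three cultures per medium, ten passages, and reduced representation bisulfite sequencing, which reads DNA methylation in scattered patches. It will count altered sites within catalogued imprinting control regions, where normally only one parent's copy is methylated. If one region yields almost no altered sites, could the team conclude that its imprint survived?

The catalogue is this laboratory's crystal structure, a useful reference being used as a gate. Its borders are approximate, and can break one real region in two or end it early. Dozens of well-read sites that have lost methylation could sit just outside, making the medium look gentler than it is.

So a low count would establish neither survival nor poor coverage. The team should first plot every measured site, including gaps and one to two thousand bases on each side. Where half methylation in controls and severe loss in the new medium continue across replicates, it should merge or extend the intervals, rescore all cultures alike, and confirm the revision in independent lines.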